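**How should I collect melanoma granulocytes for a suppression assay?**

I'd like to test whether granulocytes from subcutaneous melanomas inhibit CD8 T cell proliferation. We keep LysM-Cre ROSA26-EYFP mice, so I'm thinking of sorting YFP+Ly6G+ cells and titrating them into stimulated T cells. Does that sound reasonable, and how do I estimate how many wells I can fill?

**Best answer:** Find out how many of those granulocytes are yellow before you commit. LysM-Cre is Lyz2-Cre, and in a mammary tumor model with two Cre copies, one EYFP copy and stabilized β-catenin, it labels only about 20% of tumor neutrophils. Lung neutrophils do better. Around half of that model's tumor monocytes and macrophages are labeled, against nearly all alveolar macrophages. Experience varies from lab to lab, and melanoma may behave differently, but your assay could end up testing a minority of the granulocytes.

Take about three tumors at the size you'll use. Gate live CD11b+Ly6G+ cells, which can include granulocytic myeloid-derived suppressor cells, and only then read the YFP-positive percentage. Run identically handled lung so that alveolar macrophages provide a positive control. Draw the cutoffs from the matching populations and tissues of a Cre-negative mouse with melanoma.

If coverage is high, multiply recoverable granulocytes by the labeled fraction and divide by cells per well. If it is low, try the sort on CD11b and Ly6G alone and plan your plate from that recovery.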